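A hasty reader would diagnose iron starvation on seeing the iron-regulated gene hutA climb in a Vibrio cholerae mutant without efflux pumps. In rich medium, though, its fellow iron genes do not move. The mutation triggers an envelope stress response that also controls hutA.

You could be equally misled ranking oxidants by a bacterial promoter's β-galactosidase output. Each agent can understate its own induction by a different amount, probably by harming the reporter enzyme or its synthesis. In each case, the thing being tested has its own influence on the messenger. Keep that in mind as we turn to your plan.

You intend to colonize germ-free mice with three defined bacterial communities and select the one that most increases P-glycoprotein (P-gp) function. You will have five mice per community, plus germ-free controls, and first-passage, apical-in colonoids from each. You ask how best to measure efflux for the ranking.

You are ranking treatments that remodel the cell, so any readout relying on its machinery may be distorted unequally. The obvious probe, calcein-AM, shines only after esterases cleave it. Your communities resemble the oxidants, and esterase induction would be a second input, like the stress response. Your best community might be brightest and so rank last.

Colonization can strongly induce carboxylesterases as well as P-gp, although I cannot say which of your communities will. Add a lumen that holds exported dye, and brightness cannot distinguish increased efflux from decreased. Please grow each animal's cells on inserts, verify the barriers, and measure digoxin permeability both ways, with and without tariquidar. Rank by inhibitor-sensitive efflux, and investigate any disagreement with apical P-gp staining before choosing.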